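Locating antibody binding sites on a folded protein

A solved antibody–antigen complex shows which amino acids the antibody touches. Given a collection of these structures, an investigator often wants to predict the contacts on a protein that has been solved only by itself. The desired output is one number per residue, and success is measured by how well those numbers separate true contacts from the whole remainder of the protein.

For each amino acid, take the logarithm of its frequency among contacts divided by its frequency among all other residues, buried ones included. Sum these values over a broad spatial neighbourhood, roughly 22 Å in radius, giving distant residues less weight. Much of this score's strength comes from distinguishing surface composition from core composition. Restricting the denominator to accessible residues leaves a far weaker contrast, for which geometric exposure cannot fully compensate. This advice applies to evaluation over all residues. For ranking exposed residues alone, test both denominators using surface-only AUC.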